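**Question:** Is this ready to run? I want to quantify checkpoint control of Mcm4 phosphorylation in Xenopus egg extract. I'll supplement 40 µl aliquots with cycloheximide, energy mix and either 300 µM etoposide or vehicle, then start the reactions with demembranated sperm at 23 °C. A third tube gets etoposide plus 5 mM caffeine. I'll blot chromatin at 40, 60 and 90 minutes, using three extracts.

**Best answer:** Look at what else is happening when your drug arrives. If a reagent disturbs a second process that supports your readout, treated minus control contains both effects. Channel physiologists run into this when linking two engineered cysteines with peroxide. It can also suppress current through one unpaired cysteine, possibly by irreversible oxidation, so the link seems stronger than it is.

Your sperm must decondense and form nuclei with etoposide already present. It can trap topoisomerase II on that chromatin, and the nuclei stay small and recruit less Cdc7, probably through poor assembly and import. Normally Cdc7 outruns PP1, the phosphatase that the checkpoint recruits. A large fall in Mcm4 phosphorylation therefore probably needs both effects, and you would overrate the checkpoint. Your caffeine tube won't warn you, because it can rescue Mcm4 while Cdc7 stays low.

Change the order first. Add sperm, confirm nuclei under the microscope, and add etoposide or vehicle at about 30 minutes. Adjust that for each extract, because replication starts soon afterwards. Confirm checkpoint activation separately, since Mcm4 may now look normal.

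Experience differs among labs, so also compare additions at 0, 15 and 30 minutes, with and without caffeine, measuring nuclear size and Cdc7. If caffeine restores Mcm4 but not Cdc7, report checkpoint-independent kinase loss and checkpoint-dependent dephosphorylation as two findings.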